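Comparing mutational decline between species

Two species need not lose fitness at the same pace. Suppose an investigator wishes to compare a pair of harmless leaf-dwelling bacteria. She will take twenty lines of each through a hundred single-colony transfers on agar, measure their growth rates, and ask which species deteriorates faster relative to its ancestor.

Each final growth rate reflects a hundred rounds in which one cell builds a colony and one descendant is carried forward. Because colonies develop oxygen and nutrient gradients, habitually touching one region draws those descendants from a particular environment. In E. coli passaged for months on LB agar, center sampling produces slower-growing lines with greater heat and ethanol survival than edge sampling. Single-cell bottlenecks therefore do not make position irrelevant. The effect is untested in these leaf bacteria, so position should be controlled without assuming how either species responds.

Mixing an entire colony standardizes the draw by representing cells according to their abundance. The investigator should found each species' lines from one colony, freeze both ancestors, and store stocks every 50 transfers in 25% glycerol at −80 °C. She should mark plates before spreading and use the colony nearest each mark. At every transfer in both species, she should harvest at a fixed age, disperse the entire colony thoroughly in PBS, and plate a dilution for single colonies.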